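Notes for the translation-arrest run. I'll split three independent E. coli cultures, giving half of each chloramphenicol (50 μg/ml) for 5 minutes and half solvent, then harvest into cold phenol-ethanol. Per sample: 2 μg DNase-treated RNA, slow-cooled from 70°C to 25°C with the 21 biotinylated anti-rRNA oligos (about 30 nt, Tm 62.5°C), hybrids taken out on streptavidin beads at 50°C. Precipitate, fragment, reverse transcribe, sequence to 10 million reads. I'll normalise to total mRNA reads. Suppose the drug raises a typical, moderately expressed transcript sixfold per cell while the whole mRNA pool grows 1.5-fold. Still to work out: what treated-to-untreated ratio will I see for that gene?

Let's follow our transcript through the run. Chloramphenicol enters the cell and quickly stalls ribosomes, while transcription continues. Some messages are protected and others decay, and after five minutes ours stands at six times its starting amount in a pool that has grown 1.5-fold. Could that state drift during harvest? Cold phenol-ethanol rapidly stops transcription and decay. We would need a delay approaching an mRNA half-life, roughly a few minutes, to change much, so direct transfer should preserve the difference.

Next our transcript sits among the capture oligos as the tube cools. It could pick up a partial match and be lost on the beads, but capture at 50°C disfavours short, imperfect hybrids, and a typical message has no long match to rRNA. Even if we lost half of it, the same fractional loss in both samples would cancel from the ratio.

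Meanwhile, the treated cells have kept making rRNA, including incompletely processed precursors, so depletion might leave different amounts behind. We exclude those reads from the denominator, which means they only cost us depth. Even if just a fifth of our ten million reads were mRNA, a gene making up one ten-thousandth of the untreated pool would have about 200 reads, which is ample for this change.

Finally, the sequencer samples our transcript as a share of the pool. Loading equal RNA masses and dividing by total mRNA reads removes the per-cell scale, so that share changes by 6 divided by 1.5. We should see a treated-to-untreated ratio of about 4, or a log2 change of 2. A gene unchanged per cell would read about 0.67. If we want to recover the sixfold figure, we need a spike-in added in proportion to cell number before extraction.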